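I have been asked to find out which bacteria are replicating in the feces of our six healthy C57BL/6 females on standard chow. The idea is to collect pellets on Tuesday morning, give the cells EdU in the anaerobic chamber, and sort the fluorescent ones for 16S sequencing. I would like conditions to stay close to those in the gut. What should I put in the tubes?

Most people would reach for the mice's own diluted fecal supernatant, but that gives essentially no labeling, and I would have nothing to sort. Cutting it 1:1 with reduced BHI gives nearly the labeling of pure broth. I must also remember that incubation shifts the community, and that a taxon absent from my positives could be growing without taking the label. I will use the mixture with 20 µM EdU for three anaerobic hours at 37°C, include no-EdU controls, and judge the sorted cells against the whole incubated community.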